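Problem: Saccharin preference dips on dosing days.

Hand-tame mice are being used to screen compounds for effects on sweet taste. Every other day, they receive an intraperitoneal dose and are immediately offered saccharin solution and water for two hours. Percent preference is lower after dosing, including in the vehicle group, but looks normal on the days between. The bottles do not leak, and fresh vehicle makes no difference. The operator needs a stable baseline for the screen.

This pattern can arise when an unfamiliar injection prompts extra water drinking, which enlarges the denominator of preference while sweetener intake barely changes. The response is known from limited work with sucrose, so check it for saccharin by plotting each bottle separately.

If water rises after vehicle, switch to vehicle injections before sessions every day, continuing until compound testing. Alternate-day dosing can keep the response alive. Resume screening once water on injected days is back in its uninjected range, using those sessions as baseline and retaining vehicle controls. Normal rest days do not demonstrate readiness.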